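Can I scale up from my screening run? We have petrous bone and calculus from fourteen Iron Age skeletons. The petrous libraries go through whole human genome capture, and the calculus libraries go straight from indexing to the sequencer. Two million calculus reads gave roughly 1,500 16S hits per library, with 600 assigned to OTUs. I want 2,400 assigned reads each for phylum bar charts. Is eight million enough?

Yes, that should do it. You would need a correction if the calculus libraries themselves went through whole human genome capture, which can cut the assigned fraction of 16S hits by about half without lowering the 16S proportion. In your project only the petrous libraries meet the baits, so the calculus screening rate still applies.

Scale as usual: 2 million × 2,400 ÷ 600 = 8 million reads per library. Confirm that the libraries have enough unique molecules, keep the same pipeline, and allow your normal margin for uneven pooling.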